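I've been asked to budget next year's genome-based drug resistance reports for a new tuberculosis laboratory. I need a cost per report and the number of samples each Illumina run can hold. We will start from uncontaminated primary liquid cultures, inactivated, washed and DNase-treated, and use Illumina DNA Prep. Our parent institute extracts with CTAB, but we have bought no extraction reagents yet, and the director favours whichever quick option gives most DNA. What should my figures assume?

Samples per run depend on reads that map, so buying on yield could wreck this budget. Xpert buffer with heat can give plenty of DNA that fails library preparation. NucleoMag Pathogen gives plenty that makes libraries but maps poorly.

I needn't assume overnight CTAB either. GenoLyse alkaline lysis, followed by ethanol precipitation and bead clean-up, maps about as well, at roughly four-fifths of reads. That would suit us if we already ran it for line probe assays. As we're starting from nothing, InstaGene with mechanical homogenisation and then beads is preferable. It also sequences well, extracts in under 90 minutes and wins on time and cost together.

These comparisons are thinly supported, so I'll fund a pilot splitting a few cultures, one low-yield, between InstaGene and the institute's CTAB. A missing 615 bp pncA band means troubleshooting or changing method. A visible band still requires sequencing.

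I'll divide our required depth by the observed depth per read to get reads per sample, and calculate run capacity and cost from that. I'll commit to InstaGene only if mapping and depth per read are comparable or better.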